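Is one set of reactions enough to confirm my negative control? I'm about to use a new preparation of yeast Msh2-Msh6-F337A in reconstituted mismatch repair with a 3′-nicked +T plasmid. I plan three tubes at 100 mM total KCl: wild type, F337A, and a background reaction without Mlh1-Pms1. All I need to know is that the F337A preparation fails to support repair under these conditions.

Yes, that design is adequate. Extra salt conditions matter when a mutant appears to repair normally and you want to call it proficient. Msh2-Msh6-S1036P is the known case: it looks like wild type at 100 mM KCl, and you have to go to 140 mM to see its trouble with repair and Mlh1-Pms1 activation.

You are confirming F337A, which is defective in mispair recognition. Its repair defect is already plain at 100 mM, so your buffer hides nothing you need to see. Neither a 140 mM series nor a separate nicking blot is required for this purpose.

Use equal amounts of the two Msh2-Msh6 preparations, keep the other components the same, and run the products on one gel. The wild-type lane tells you that the reaction mix works, and the lane without Mlh1-Pms1 sets your baseline. If F337A unexpectedly repairs well, check for a tube mix-up or contamination with wild-type protein. If wild type gives clear product and F337A stays near baseline, accept the preparation as your negative control and carry on.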